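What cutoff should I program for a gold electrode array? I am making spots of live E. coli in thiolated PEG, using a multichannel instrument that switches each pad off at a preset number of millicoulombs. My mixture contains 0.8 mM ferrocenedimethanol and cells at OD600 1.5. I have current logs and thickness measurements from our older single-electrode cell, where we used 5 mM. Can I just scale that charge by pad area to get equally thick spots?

The detail that matters is your drop to 0.8 mM with live cells in the mixture. Below roughly 2 mM, an electrode can keep passing current while making very little gel. Your channels could all reach their cutoffs and leave no usable spots.

The likely reason is that bacteria turn oxidized mediator back into its reduced form. The pad oxidizes it again, and your instrument counts every lap. Only the supply left over after that competition can crosslink PEG, so slow delivery for longer does not replace fast delivery. OD600 1.5 is not low enough to escape this.

Go back to 5 mM at +0.8 V as your starting point. Extra voltage is unlikely to rescue the dilute mixture. Then calibrate the array:

1. Prepare cell suspensions spanning 0.5–5 mM mediator, with a contrasting fluorescent tag on about 0.1% of the PEG so that gel without cells is visible.
2. Run pads for 10–120 s, always starting at the same interval after filling. Pads fired later can trap more settled cells without being thicker.
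3. Rinse, collect confocal stacks, and measure thickness and cell number.
4. Plot both against Q = ∫I dt, keeping concentrations apart. At matching charges, compare the spots and their mean current densities, Q/(area × time).
5. Increase mediator if thickness fails to follow charge. To check the cause, substitute inert beads of bacterial size. If gel now forms, suspect the cells.
6. Lock in a concentration well clear of the threshold, then set the duration or cutoff from that concentration's curve. At 5 mM, a first guess is 60 µm at 60 s, scaling roughly as the square root of time and seldom topping 100 µm.

Your threshold may differ, since the 2 mM estimate comes from a single formulation on ITO. The recycling has not been measured directly, and runs much longer than two minutes remain untested.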